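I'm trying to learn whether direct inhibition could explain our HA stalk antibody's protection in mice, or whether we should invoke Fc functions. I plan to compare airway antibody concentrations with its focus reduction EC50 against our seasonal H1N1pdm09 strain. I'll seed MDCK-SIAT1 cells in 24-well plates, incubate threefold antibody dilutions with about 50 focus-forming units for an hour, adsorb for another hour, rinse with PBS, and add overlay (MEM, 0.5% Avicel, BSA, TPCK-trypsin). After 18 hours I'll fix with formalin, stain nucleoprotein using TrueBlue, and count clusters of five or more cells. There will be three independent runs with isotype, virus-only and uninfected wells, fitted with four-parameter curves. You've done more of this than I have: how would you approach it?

It helps me to follow a virion through the well. For an hour it collects antibody on its HA stalks, then it attaches and enters an endosome, where bound antibody can block fusion. The rinse shouldn't undo much of that, because tightly bound antibody travels with the particle. Entry inhibition therefore gets a fair test.

Now I follow a virion that gets through. Free antibody has been rinsed away, and the overlay contains none. Within roughly six to eight hours, the infected cell is releasing progeny, which trypsin activates and which infect neighbours unopposed. In a mouse airway, antibody would still be present. Stalk antibodies can hinder HA cleavage, obstruct neuraminidase and virus release, and neutralise each new round of entry, all without Fc effector functions. Your assay largely omits these opportunities, so its EC50 could sit above airway concentrations and wrongly suggest that Fc functions are needed.

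I am less worried about the other conditions. SIAT1 cells suit recent H1N1pdm09 strains, Avicel limits distant spread, and 18 hours should allow small, countable foci. IgG is fairly resistant to the usual trypsin concentrations. The five-cell threshold matters more, because once antibody acts on spread, a focus shrinking from thirty cells to six would still count as uninhibited.

I would make two changes. First, add a parallel arm with each antibody dilution, and the matching isotype, maintained in the overlay, and use that arm for the airway comparison. Second, measure infected area per well from the same stained plates alongside the counts. I am fairly confident that the original design risks underestimating direct inhibition, though I can't predict by how much. Airway levels well above the revised EC50 would make direct inhibition plausible, while levels well below it would suggest, without proving, an Fc contribution.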